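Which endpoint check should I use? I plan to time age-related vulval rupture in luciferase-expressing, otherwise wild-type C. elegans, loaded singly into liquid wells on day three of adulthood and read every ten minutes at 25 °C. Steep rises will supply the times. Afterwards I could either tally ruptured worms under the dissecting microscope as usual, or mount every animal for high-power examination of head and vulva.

Best answer: Reading an injury from a jump in light does invite the question of what else could make that jump. In certain timing mutants grown in liquid, a rise that replaces a molting dip can mark failure to shed the pharyngeal cuticle. Nobody knows why it raises the signal, and telling it from bursting means inspecting the heads of worms taken from the wells.

But shedding can fail only in an animal that is molting. Wild-type worms finish their last molt on becoming adults, so yours will have done so days before loading. No dip is due, and there is no old cuticle to find. Take your first option: use the rises for timing and tally the ruptures under the dissecting microscope.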